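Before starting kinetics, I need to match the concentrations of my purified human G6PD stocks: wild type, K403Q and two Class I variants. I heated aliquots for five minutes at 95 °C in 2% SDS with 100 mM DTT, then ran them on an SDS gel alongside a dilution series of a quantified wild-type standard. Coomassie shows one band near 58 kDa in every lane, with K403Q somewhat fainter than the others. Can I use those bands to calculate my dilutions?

Your samples were heated in SDS and DTT, so they are fully denatured and you can use ordinary densitometry. A weak monomer band needs a different reading when G6PD is loaded unboiled, without SDS or reductant. There, wild type mostly dissociates, while variants such as K403Q can persist as slow, dysfunctional dimers. Reports of that behavior vary between labs, so check it with controls if you ever use that preparation. Your treatment dismantles those dimers, consistent with the single band you see. The fainter lane simply contains less G6PD.

Draw equal boxes around the 58 kDa bands and subtract local background. Plot the standards' intensities against their loaded masses and fit the linear range. Read each unknown from that line, rerunning any that fall outside it. Then calculate:

Stock concentration = (band mass / volume loaded) × dilution factor.

Average replicate loadings and dilute the stocks to a common concentration in the same buffer. This matches total G6PD protein, and your kinetics will show how active each variant is.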